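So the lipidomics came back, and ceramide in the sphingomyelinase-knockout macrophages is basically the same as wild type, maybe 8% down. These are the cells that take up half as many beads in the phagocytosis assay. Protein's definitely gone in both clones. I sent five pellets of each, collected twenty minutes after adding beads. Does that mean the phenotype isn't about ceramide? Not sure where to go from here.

No, ceramide is still a good candidate. My best bet is that the enzyme makes a small pool at the phagocytic cup, which disappears among all the other ceramide in a whole pellet. Timing comes next, since a burst can be over within minutes. The clones may also have compensated through other pathways, or the defect could come from excess sphingomyelin.

First, look through the data you have for individual species, especially C16 and C24:1, and their ratios to the matching sphingomyelins.

Then look locally. Spin beads onto chilled cells, warm to 37°C, and fix in formaldehyde at 0, 2, 5, 10 and 20 minutes. Stain for ceramide and actin, comparing cups with neighboring membrane. Ceramide antibodies are imperfect, so include bacterial sphingomyelinase as a positive control. Label external beads too, to separate poor binding from poor engulfment.

The most informative experiment is rescue with wild-type versus catalytically dead enzyme. If only wild type works, activity matters. If both do, suspect a structural role, and if neither does despite good expression, suspect clonal effects. While making those, try a brief bacterial sphingomyelinase treatment before adding beads. Recovery would implicate surface sphingomyelin hydrolysis, though failure wouldn't exclude it. I'd only repeat lipidomics on isolated early phagosomes.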